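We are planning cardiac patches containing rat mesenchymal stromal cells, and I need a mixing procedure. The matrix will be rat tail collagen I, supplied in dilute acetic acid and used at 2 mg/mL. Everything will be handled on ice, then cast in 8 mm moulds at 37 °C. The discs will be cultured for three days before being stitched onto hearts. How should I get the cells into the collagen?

An acidic, self-assembling carrier does raise the question of whether correcting its pH will set it prematurely. PuraMatrix behaves that way: NaOH clumps it and increases cell death, and the sonicated clumps don't stay on a beating heart, probably because assembly must finish in place.

For that to trouble you, assembly would have to run ahead of delivery. But you are working on ice, where neutral collagen stays liquid long enough to mix and cast. It forms its fibrils on warming, already in the mould.

Use the standard neutralization. Combine cold collagen with one tenth of the final volume of 10× PBS, add NaOH to about pH 7.4, and add water, leaving room for the cell suspension. Fold in the cells, cast promptly, and allow 30–60 minutes at 37 °C before adding medium.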